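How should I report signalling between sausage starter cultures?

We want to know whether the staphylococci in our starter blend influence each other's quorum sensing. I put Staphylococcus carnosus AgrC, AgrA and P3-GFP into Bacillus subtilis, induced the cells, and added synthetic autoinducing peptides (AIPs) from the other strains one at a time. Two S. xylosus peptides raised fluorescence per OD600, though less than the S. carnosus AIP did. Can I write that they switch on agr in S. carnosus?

Test both peptides in competition with the S. carnosus AIP, and then in an S. carnosus reporter, before making that claim. A native inhibitor can activate a receptor housed in B. subtilis. On S. aureus AgrC-I, the inhibitor AIP-III produces about 70% of the cognate response in this host. Evidence covers few receptors, so you need to check yours directly.

Begin with blank-corrected fluorescence per OD600, F, for uninduced cells and for induced cells given vehicle or saturating cognate AIP. Basal AgrA activity can squeeze the window to around twofold. If background is high, examine an AgrA-only strain and titrate the inducer while watching growth and inhibitor responses.

Express each peptide's effect as (F_sample − F_vehicle)/(F_cognate − F_vehicle), retaining negatives, and include any known inhibitors. Next, titrate each against a fixed dose of cognate AIP. If it lowers that signal despite activating alone, report it as a partial agonist in B. subtilis that might inhibit natively. Only the native reporter tells you which way, and how strongly, S. carnosus responds.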